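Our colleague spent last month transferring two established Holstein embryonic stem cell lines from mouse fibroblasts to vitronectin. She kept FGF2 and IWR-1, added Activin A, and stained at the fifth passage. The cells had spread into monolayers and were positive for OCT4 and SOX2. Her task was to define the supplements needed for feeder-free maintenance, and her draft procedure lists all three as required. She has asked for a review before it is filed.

The staining shows that the recipe works, but it cannot show that each ingredient is required. IWR-1 is the most doubtful entry. Bovine embryonic stem cells depend on this WNT inhibitor on feeders, yet can hold both markers without it for at least four passages on vitronectin with FGF2 and Activin A, unless WNT is switched on experimentally. Removing the feeders probably removes the signal it was countering. That explanation is an inference, and experience elsewhere is mixed, so she should test both lines.

Her reference should be vitronectin with N2B27, 1% low-fatty-acid bovine serum albumin, 20 ng/mL each of FGF2 and Activin A, and 2.5 µM IWR-1. She should passage at 1:5 to 1:10 every three to four days, with 10 µM Y-27632 at seeding. The flat morphology alone is no concern.

From that reference, she should carry these cultures for four to five passages and then compare growth and staining.

| Culture | Expected OCT4 and SOX2 |
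|---|---|
| IWR-1 alone | Retained |
| Neither compound | Retained |
| 3 µM CHIR99021, a WNT activator | Lost |
| IWR-1 plus CHIR99021 | Retained |
| Parallel feeder culture without IWR-1 | Lost |

The CHIR99021 pair tests whether the cells still respond to WNT and whether the inhibitor works. The feeder culture confirms that she can detect loss within this period. Should the arm with neither compound lose markers, she should keep IWR-1 and look for surviving feeders or WNT made by the stem cells.

Next, she should omit each growth factor separately. She can expect death after about two passages without FGF2, and differentiation without Activin A.

The procedure should retain IWR-1 for derivation and feeder culture. Support for leaving it out is short-term only, so permanent omission should wait until she has verified prolonged stability, normal karyotype and differentiation capacity without it.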